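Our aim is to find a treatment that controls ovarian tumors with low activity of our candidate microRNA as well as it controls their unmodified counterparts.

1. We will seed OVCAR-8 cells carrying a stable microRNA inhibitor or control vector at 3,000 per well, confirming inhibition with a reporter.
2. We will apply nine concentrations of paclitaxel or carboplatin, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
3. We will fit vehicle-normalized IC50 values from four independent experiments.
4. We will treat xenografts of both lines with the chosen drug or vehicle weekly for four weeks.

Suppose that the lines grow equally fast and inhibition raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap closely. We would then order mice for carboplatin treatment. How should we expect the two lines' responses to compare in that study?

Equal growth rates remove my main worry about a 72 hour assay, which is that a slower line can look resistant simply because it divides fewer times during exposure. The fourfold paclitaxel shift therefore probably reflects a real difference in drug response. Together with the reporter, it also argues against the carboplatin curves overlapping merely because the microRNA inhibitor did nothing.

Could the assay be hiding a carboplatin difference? It could if the plates are fixed before the cells' fates are settled. Sulforhodamine B measures attached protein, including that in cells that will never divide again. Carboplatin damage accumulates gradually and may take several divisions to kill, so the overlap could reflect equal early arrest in lines that later recover very differently. Neither replication nor a wide dose range removes that risk, and paclitaxel acts by another mechanism on its own schedule.

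I would therefore record only that no carboplatin difference was detected at 72 hours. How the xenografts will compare remains open, because weekly dosing gives survivors repeated chances to regrow, and the inhibited tumors might be controlled much less well.

I would hold the mouse order and treat both lines with a carboplatin series, wash the drug out, and count colonies about two weeks later, correcting for each line's untreated plating efficiency. Matching survival would justify proceeding with a reasonable expectation of similar responses. Better survival in the inhibited line would argue against carboplatin for your aim.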